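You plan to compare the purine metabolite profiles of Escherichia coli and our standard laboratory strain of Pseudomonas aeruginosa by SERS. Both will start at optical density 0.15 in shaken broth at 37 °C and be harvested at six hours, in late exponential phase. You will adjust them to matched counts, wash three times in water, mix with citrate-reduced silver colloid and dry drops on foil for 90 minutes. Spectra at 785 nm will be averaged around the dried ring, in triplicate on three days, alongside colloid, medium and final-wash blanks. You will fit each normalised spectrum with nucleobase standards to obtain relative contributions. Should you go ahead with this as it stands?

The fit gives meaningful purine contributions only if nucleobases account for most of each spectrum. For many washed bacteria at 785 nm this is reasonable, since starved cells release purine breakdown products that adsorb strongly to silver.

Several possible problems are already covered. Broth residues and citrate bands will show in the blanks, averaging around the ring reduces uneven deposition, and three days of replicates capture preparation variability. Matched counts and equal drying times make the starvation conditions comparable. Purines differ in their affinity for silver, but that is acceptable when the output is relative spectral contribution.

The remaining question is whether either species supplies another strong scatterer. Common laboratory strains of P. aeruginosa make pyocyanin, under quorum control, as cultures approach stationary phase. A dense, aerated six-hour culture may well have started. Oxidised pyocyanin has a broad absorption near 700 nm, so it gains resonance enhancement at 785 nm that nucleobases lack, and amounts too small to colour a pellet can contribute strongly.

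Three washes should remove most dissolved pigment. However, the cells can retain some, and may release or make more during the 90 minutes of drying. The medium and colloid blanks contain none, and the final-wash blank samples only what was outside the cells beforehand, so clean blanks would not exclude it. Pyocyanin has bands in the same regions as purine ring modes, including near 1350 cm⁻¹. A fit offered only nucleobases would assign some of that intensity to them, distorting the proportions in just one species and mimicking a metabolic difference.

How much pigment this strain will contribute is uncertain, but the risk bears directly on the comparison, so the plan should be amended. Record a pyocyanin standard on the same colloid and foil and include it in the fit, then examine one pilot P. aeruginosa preparation before the full series. If pyocyanin swamps the purine bands, harvest both species earlier.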